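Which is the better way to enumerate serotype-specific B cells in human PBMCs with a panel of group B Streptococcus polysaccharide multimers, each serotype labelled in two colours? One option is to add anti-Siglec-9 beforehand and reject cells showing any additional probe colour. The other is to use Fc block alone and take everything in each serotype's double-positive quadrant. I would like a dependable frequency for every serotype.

Rejecting additional probe colours matters most, so take the first option. Plenty of B cells bind several of these serotypes, partly through Siglec-9 and related receptors, and simple quadrants would score them as specific. Keep only cells with exactly the assigned pair, and report multi-serotype binders separately. Adding 10 µg/mL anti-Siglec-9 before the multimers thins that population, although some may remain. Because your gate removes it anyway, the specific counts may or may not move. Find out by running one sample with no block, with matched isotype and with anti-Siglec-9.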